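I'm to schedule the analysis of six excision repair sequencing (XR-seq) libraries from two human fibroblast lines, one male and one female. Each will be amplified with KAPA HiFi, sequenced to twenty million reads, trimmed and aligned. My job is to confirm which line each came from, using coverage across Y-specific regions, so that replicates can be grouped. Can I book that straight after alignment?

Sparse coverage is the obvious worry, but twenty million reads is ample when I'm summing over megabases.

What makes me pause is that I'll be reading copies, and a catalyst can turn out altered forms alongside faithful ones. KAPA HiFi can amplify fragments with no 3′ adapter, probably by priming on insert bases resembling the adapter's start. Trimming removes these, pulling the apparent cut toward the lesion and creating a downstream motif. For incision mapping, I'd check flanks by read length and, if that triplet were enriched, discard reads followed by it.

To mislead me, though, this needs a question that depends on exact ends. Mine depends on chromosome of origin. A shortened copy of a Y fragment still requires a Y chromosome in the sample. I'll book the check straight after alignment, count uniquely mapped reads as usual with no flank filter, and group the replicates.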